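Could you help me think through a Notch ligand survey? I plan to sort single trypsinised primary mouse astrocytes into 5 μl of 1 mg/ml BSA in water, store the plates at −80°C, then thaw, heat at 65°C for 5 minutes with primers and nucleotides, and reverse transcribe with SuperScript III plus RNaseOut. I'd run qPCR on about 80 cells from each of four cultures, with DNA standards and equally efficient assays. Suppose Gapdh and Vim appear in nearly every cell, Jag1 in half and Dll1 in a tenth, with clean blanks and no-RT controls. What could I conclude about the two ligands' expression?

The cells are frozen and thawed without RNA purification, which raises the question of whether transcripts survive and stay accessible. They should. One cell's RNases are diluted roughly a millionfold in 5 μl, BSA limits adsorption to plastic, and hypotonic lysis, freezing and heating all help release RNA. Near-universal Gapdh and Vim detection argues against wholesale loss, and both ligands share the same lysate, so handling is an implausible source of a fivefold difference.

You could conclude that Jag1 mRNA is detectable in about five times as many of these cultured astrocytes as Dll1, roughly 160 versus 32 of 320 cells. With equally efficient assays and clean controls, that supports Jag1 as the more widely expressed of the two at the transcript level.

Report the fractions for each culture, using the four cultures as your replicates, and compare cDNA copies among positive cells using your standards. Describe negative cells as below detection, since transcription comes in bursts and a few copies can be missed.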